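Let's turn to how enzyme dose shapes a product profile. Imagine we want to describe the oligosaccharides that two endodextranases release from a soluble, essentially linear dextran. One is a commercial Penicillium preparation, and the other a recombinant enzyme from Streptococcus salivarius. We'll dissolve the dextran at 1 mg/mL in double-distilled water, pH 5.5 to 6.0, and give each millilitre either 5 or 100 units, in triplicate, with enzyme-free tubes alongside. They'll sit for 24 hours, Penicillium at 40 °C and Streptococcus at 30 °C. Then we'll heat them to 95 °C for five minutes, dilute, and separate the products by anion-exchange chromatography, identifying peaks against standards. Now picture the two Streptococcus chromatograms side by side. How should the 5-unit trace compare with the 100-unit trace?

We can start by counting bonds. Each millilitre holds about 6 μmol of glucose residues. With a conventional unit of 1 μmol per minute, 5 units could nominally make 7,200 μmol of cuts in a day, roughly a thousandfold excess. The polymer should therefore disappear at either dose.

Does that make the dose cancel out? It would if every product were either readily cleaved or completely resistant. But units are calibrated on long dextran, which fills the enzyme's binding cleft. As chains shrink to four or five residues, they fill fewer subsites and can be cut orders of magnitude more slowly. A slowdown of roughly a thousandfold would use up our apparent excess, and that is plausible for such short fragments. Twenty times more enzyme can therefore still matter during this slow final stage.

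We should also consider the unbuffered water, since the larger dose brings more storage buffer and could shift the pH. However, pH 5.5 to 6.0 is close to the usual optimum for streptococcal dextranases, hydrolysis releases no acid, and 30 °C is mild. We would need to lose nearly all activity to leave the dextran uncut, so a modest drift won't do it.

Finally, our enzyme-free tubes don't account for any glycerol or sugars in the enzyme stock. These could give early peaks twenty times larger at the high dose, but they cannot make longer oligosaccharides disappear. An enzyme-only injection would identify them.

We should expect extensive digestion in both traces, with the 5-unit trace weighted towards somewhat longer isomalto-oligosaccharides, retaining more isomaltotetraose and perhaps isomaltopentaose. At 100 units, those peaks should shrink in favour of isomaltose, isomaltotriose and some glucose. The exact proportions need the experiment, but total carbohydrate stays the same, so we should see a redistribution among short products.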